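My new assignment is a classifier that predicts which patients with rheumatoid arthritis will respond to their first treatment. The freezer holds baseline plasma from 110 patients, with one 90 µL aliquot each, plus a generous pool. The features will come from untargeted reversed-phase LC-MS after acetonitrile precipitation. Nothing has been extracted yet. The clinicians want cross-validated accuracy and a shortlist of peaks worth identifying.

A rushed model could understate how well plasma predicts response and send us after a different shortlist, because direct acetonitrile precipitation can leave features weak and variable. Hydrophobic metabolites probably go down with carrier proteins, although that is unproven. Standards added in the solvent may look fine regardless, and no modeling will restore what I discarded.

The decision that matters most is to make the plasma 1% formic acid by volume before precipitation. Lower doses fall short, and going up to 5% adds nothing. Acidifying the extract or relying on the mobile phase will not raise the signal. My procedure will be as follows.

1. I calculate the acid as sample volume / (stock percentage − 1). With 10% aqueous formic acid, that is 10 µL for 90 µL of thawed plasma.
2. I add it, vortex for 30 seconds and keep the tubes on ice for the same short interval.
3. I add 400 µL of cold acetonitrile and vortex for another 30 seconds.
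4. I chill for 30 minutes, spin at 16,000 × g for 15 minutes at 4 °C and take the supernatant. Blanks and pooled controls follow the same route.

Support for this comes from a single laboratory, so the pool goes first, with at least five extractions with acid and five without, run in both polarities. For each feature I calculate CV = 100 × standard deviation / mean. I adopt the acid if intensity rises, more features fall under 30% and 5% CV, and priority analytes hold up. Both polarities should strengthen, with tighter replicates mostly in positive mode. A slightly smaller feature count is acceptable. Very polar or acid-labile candidates need their own check.

Then all 110 patients get one preparation, since the leading features can change with extraction. I will select features within the cross-validation folds, and I will not promise better accuracy in advance.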